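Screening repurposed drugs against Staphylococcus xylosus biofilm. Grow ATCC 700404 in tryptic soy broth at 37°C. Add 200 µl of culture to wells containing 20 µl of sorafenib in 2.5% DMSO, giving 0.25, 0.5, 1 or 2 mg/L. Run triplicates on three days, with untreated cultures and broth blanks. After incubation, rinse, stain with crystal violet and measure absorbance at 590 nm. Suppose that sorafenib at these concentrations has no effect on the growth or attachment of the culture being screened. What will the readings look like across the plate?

A false hit with normal blanks and untreated cultures would have to come from something present only in the drug wells. The obvious candidate is DMSO, because no vehicle control is listed. Its final concentration is 2.5% × 20/220, or about 0.23%. Appreciable effects on staphylococcal growth or biofilm generally need concentrations around a percent or more, so a shift large enough to resemble a hit is unlikely. The solvent is also constant across doses and could not create a dose response.

The addition also dilutes the broth and inoculum by about 9% if untreated wells receive nothing. Total nutrients and starting cell numbers per well are unchanged, however, and the wetted area is only slightly larger, so any difference should lie within the usual scatter of crystal violet staining.

Finally, poorly soluble sorafenib could deposit and retain dye, which broth blanks would miss. Yet the top dose supplies only about 0.44 µg per well before rinsing, too little to compete with a stained biofilm, and the drug itself does not absorb appreciably at 590 nm.

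The readings should therefore be essentially flat. All four sorafenib concentrations should give about the same absorbance as untreated cultures, well above the broth blanks, with ordinary variation between wells and days and no dose trend. Adding 20 µl of 2.5% DMSO to the controls would tidy the comparison, but is unlikely to change that result.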